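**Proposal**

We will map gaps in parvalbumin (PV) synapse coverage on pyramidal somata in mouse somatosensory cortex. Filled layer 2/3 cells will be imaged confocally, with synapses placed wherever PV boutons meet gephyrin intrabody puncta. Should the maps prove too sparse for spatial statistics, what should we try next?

**Review**

Examine what the inclusion rule throws away before adding cells. A mandatory hallmark removes atypical positives however much you sample. Fly mutant screens based on PCR size likewise discard lines that lack the protein, possibly owing to tiny, distant lesions. Your hallmark is gephyrin, so apparent gaps may contain synapses.

Gephyrin can go undetected at 20–35% of verified somatic inhibitory synapses, and at about 60% of confocal PV appositions, bystanders included. Small boutons are lost preferentially. Evidence across labs is mixed, so test this here.

Remap using PV and VGAT with GABA-A receptor α1 between bouton and soma, validated against shifted channels. Annotate gephyrin separately, without lowering its threshold to force agreement, and inspect some negative contacts by serial electron microscopy.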